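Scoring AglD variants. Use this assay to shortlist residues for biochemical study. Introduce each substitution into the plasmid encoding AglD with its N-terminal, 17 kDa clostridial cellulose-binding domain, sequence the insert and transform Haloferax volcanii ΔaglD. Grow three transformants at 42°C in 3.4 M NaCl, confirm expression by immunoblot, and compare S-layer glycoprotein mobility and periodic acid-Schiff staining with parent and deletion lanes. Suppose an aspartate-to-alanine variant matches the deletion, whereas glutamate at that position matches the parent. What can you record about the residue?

AglD is needed to add the final sugar of the S-layer glycoprotein's N-linked pentasaccharide, so parental mobility and staining indicate that the plasmid supplies working enzyme. Alanine removes the aspartate's carboxylate, whereas glutamate retains it on a slightly longer side chain.

A bacterial cellulose-binding domain might be suspected of misfolding in 3.4 M NaCl or obstructing the enzyme. However, the glutamate variant carries the same domain under the same conditions and restores glycosylation, so the tag does not account for the alanine variant's failure. The immunoblot shows that the protein is present, and sequencing and agreement among three transformants make a stray mutation unlikely.

Record the aspartate as important for AglD function in vivo, with alanine giving no detectable complementation and glutamate substituting effectively. This is consistent with a requirement for an acidic side chain, with some tolerance of its length. Shortlist the residue for biochemical study to establish whether it contributes to catalysis, metal or substrate binding, or local structure.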